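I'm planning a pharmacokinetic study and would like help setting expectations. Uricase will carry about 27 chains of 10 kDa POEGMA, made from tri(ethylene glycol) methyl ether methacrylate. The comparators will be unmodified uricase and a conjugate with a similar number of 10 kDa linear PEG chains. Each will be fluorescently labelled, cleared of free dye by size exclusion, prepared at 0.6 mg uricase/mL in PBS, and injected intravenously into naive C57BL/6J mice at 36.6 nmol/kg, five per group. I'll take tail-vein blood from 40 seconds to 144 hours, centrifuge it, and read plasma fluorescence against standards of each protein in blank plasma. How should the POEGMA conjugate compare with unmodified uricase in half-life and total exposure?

The three-unit side chains stand out, because they make this POEGMA thermoresponsive. If the conjugate phase-separated at body temperature, it could aggregate and be cleared quickly by the liver and spleen. However, this polymer's cloud point is roughly 45–50 °C in water. Salt and clustering of chains on a protein can lower it by several degrees, but dilution raises it, and your dose of about 5 mg protein/kg dilutes to roughly 0.1 mg/mL in plasma. I would expect it to stay soluble at 37 °C and behave as a hydrated protective coat.

The conjugate should therefore circulate much longer than unmodified uricase. The native tetramer, at about 135 kDa, is already too large for appreciable renal filtration, so the gain comes mainly from reduced cellular uptake and proteolysis. About 270 kDa of attached polymer should provide good shielding, and naive mice should have little antibody to accelerate clearance.

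As rough estimates, expect an elimination half-life of a few hours for unmodified uricase and one to two days for the POEGMA conjugate, with total exposure (AUC) increased on the order of tenfold. Initial concentrations should be similar, after which the curves will separate widely. The PEG conjugate should be in the same broad range as POEGMA, though their order is harder to predict. Your 144-hour window should cover about three or more conjugate half-lives, enough to establish the improvement clearly.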